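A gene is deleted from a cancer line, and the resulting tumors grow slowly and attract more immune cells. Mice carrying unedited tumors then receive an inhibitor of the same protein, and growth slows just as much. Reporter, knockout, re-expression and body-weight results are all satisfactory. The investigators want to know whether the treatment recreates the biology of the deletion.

A quick yes could label an immunosuppressive drug an immune stimulant. Volume reflects cancer cell expansion minus immune killing. Deletion can reduce it by increasing killing. A circulating compound can reduce it equally by slowing expansion while also depleting leukocytes, especially if it harms dividing cells. Target controls and weight cannot separate these routes.

To separate them, remove adaptive killing. Define R = mean intervention volume / mean control volume, and obtain it for both interventions in intact and Rag2-deficient mice. A benefit requiring T or B cells gives R near 1 in deficient hosts, while an independent benefit leaves R low. Because logarithms turn ratios into differences, test the intervention-by-host interaction on log volumes.

Volume also hides the direction of infiltration. Therefore count CD45+ cells per milligram at about five days, limiting size confounding, and again later. Trace losses through blood, spleen and treated knockout tumors.

Equivalence requires agreement on both dependence and direction. This reasoning shows only that reversal is possible. Observations are sparse and inconsistent, so measure both in your model.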